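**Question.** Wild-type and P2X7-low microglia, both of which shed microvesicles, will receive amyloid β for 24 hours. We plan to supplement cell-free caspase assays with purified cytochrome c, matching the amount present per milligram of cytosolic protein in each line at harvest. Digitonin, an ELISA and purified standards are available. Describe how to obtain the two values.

**Model answer.** This resembles comparisons in which one compartment is sampled while material escapes from it. Unequal escape misleads whenever the remainder is taken as a measure of input. Amyloid-treated microglia appear to export cytochrome c through P2X7-dependent loading of microvesicles, so cytosolic readings can shrink or reverse a difference in release. Comparing release would require mitochondrial loss against untreated controls, together with vesicle collection.

Here, however, the quantity wanted is the amount present at harvest. Export may well lower it, but exported protein is then correctly left out.

Measure the cytosol in the ordinary way. Wash the cells at 24 hours, extract with digitonin titrated for each line, and spin out the permeabilised cells. Read the extract against the ELISA standards, divide by its protein content, and supplement the assays accordingly.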